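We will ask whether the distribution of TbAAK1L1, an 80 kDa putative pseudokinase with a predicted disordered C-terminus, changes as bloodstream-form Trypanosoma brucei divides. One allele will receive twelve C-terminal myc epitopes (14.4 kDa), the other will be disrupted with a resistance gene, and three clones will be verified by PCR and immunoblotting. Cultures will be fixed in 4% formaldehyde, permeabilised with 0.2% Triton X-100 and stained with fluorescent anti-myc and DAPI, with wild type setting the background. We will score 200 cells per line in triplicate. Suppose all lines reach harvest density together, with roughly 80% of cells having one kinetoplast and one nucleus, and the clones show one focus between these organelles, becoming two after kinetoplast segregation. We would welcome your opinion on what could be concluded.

I start with the tag, because twelve myc epitopes do more than bind antibody. They add an acidic 14.4 kDa extension that could obscure a binding motif in the disordered tail, and disrupting the other allele leaves no untagged protein to compensate. To mislead, though, the tag would have to send the protein to a different structure that duplicates on schedule. Lost targeting would more likely give diffuse staining, and aggregates should vary in number and position. Normal growth and roughly 80% 1K1N cells argue against a division defect from the tag or resistance cassettes, although they demonstrate retained function only if the protein is needed for normal growth.

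Next I consider the washes, formaldehyde and Triton. Handling live cells can disturb their very rapid membrane traffic, while detergent removes lipids and poorly crosslinked protein. I could therefore be missing a soluble pool. But 4% formaldehyde followed by 0.2% Triton is ordinary treatment, and I see no reason for it to manufacture one focus before kinetoplast segregation and two afterwards in cells sharing a slide.

Finally, I wonder whether the antibody sticks to an organelle, or DAPI-stained kinetoplasts bleed into its channel. Either would appear in wild type too, and the focus lies apart from the DNA, so I can dismiss both.

I would conclude that tagged TbAAK1L1 concentrates at a discrete site between kinetoplast and nucleus, and that its distribution changes from one focus to two after kinetoplast segregation, without an evident growth or cell-cycle defect. About 40 of every 200 cells will be at later stages, enough to support that pattern across three clones. It fits association with a duplicating structure, plausibly the Golgi or an endosomal compartment. Naming that structure needs marker co-staining, and the localisation alone does not show that the protein controls division.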